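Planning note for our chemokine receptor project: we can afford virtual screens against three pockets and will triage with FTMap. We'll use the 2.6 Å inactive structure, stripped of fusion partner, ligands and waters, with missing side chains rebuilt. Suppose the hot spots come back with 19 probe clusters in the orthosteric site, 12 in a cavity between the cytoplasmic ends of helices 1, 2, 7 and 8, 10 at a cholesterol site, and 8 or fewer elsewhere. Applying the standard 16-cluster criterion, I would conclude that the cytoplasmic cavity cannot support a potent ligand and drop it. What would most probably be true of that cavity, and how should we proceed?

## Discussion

Twelve clusters falls short of sixteen, but I would first ask whether that cutoff transfers to this site. It was developed mainly on soluble proteins, and the count reflects how a limited set of probe clusters is shared across the surface being mapped. In your receptor, the cytoplasmic cavity competes with a large orthosteric pocket and with hydrophobic surfaces that would normally be covered by lipid. Its count could therefore be modest even if it binds ligands well.

Could the cavity instead be an artifact of preparation? Removing a fusion partner or rebuilding side chains can create or obstruct a pocket, and at 2.6 Å some rotamers will be uncertain. The location argues strongly against an artifact, though. Helices 1, 2, 7 and 8, with contributions from 3 and 6, frame the known intracellular antagonist site of chemokine receptors. Vercirnon binds there in CCR9, CCR2-RA-[R] in CCR2, and navarixin-type compounds in CXCR2, with nanomolar potency. These ligands stabilize the inactive receptor, so your structure is in the appropriate state. They also gain affinity from hydrogen bonds to backbone amides at the turn between helices 7 and 8, which a count of small probes may undervalue.

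The cholesterol site's ten clusters look similar numerically, but probes there face no competition from the membrane, so that score probably flatters it. Dropping the cytoplasmic cavity would also free a slot only for something that scored lower.

The cavity is most probably a real allosteric site capable of supporting a potent antagonist. I am fairly confident of that, although your particular subtype could be an exception. Screen it alongside the orthosteric pocket, with the cholesterol site as a speculative third. Before docking, compare its rebuilt side chains and helix 8 position with a ligand-bound relative, and check that your protocol ranks known intracellular antagonists above decoys, using a close homolog if necessary.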